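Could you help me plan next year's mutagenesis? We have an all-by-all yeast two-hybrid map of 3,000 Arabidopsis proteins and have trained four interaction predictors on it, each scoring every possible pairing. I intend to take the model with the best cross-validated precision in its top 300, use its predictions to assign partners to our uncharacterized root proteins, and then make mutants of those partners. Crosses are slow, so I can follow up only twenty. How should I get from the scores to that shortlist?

Revisit the choice of model first, because your mutants depend on it. Every possible pairing includes each protein with itself, and such pairs can be positive tens of times more often than others. A model can win on homodimers while offering you almost no second gene to mutate.

1. Count the self-pairs in each model's top 300 and among its held-out hits. If all lists contain few, your precision ranking should change little.
2. Remove self-pairs and training pairs from the candidates, and self-interactions from the held-out positives. Take a fresh top 300, recompute precision and precision-recall area, and choose the model on those figures. Score homodimers separately.
3. Compare that model with ranking pairs by the product of their training partner counts, so that you do not merely chase hubs.
4. Rank partners for each root protein, excluding the protein from its own row.
5. Retest the leading pairs alongside positive and random reference pairs, and draw your twenty from those that confirm.

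Retesting the original list would give false reassurance, since real homodimers confirm perfectly well.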